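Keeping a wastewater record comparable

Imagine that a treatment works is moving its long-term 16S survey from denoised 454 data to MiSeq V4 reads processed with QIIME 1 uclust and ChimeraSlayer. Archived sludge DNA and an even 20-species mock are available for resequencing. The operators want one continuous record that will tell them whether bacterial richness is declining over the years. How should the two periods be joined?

Most analysts would first raise the MiSeq abundance cutoff until the mock gave 20 OTUs. To see why that falls short, write the count at cutoff c as

Observed(c) = True − Missed(c) + Spurious(c).

Raising c removes spurious OTUs, but it can also increase the number missed, because even equally mixed species yield unequal reads. A count of 20 shows only that the two errors balance. Sludge has a different abundance distribution, so they need not balance there.

The spurious term depends heavily on processing. For Illumina mocks under this pipeline, it can be several times the true count after mild filtering, whereas some denoised 454 datasets carry much less. The changeover could therefore mask a decline.

It follows that this term should be reduced at its source. Remove OTUs with under three reads, then those below 0.005% of all reads, and confirm every mock member. If a severalfold surplus survives, check for chimeras and contamination and adopt a denoiser.

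The missed term must also be judged in sludge. Compare neighbouring cutoffs on replicate libraries with dates hidden, lowering c if recurring sequences with no sign of artefact or contamination vanish. Finally, compare old and new results for the archived DNA at equal depth, and join the periods only after accounting for any remaining offset.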